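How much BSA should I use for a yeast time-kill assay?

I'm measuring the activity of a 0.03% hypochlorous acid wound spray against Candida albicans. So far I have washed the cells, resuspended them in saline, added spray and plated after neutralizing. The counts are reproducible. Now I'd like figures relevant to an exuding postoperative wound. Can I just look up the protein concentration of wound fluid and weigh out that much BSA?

Best answer: Equal protein won't give you equal chlorine demand. Exudate includes degraded protein, which is thought to mop up chlorine more easily than folded BSA does. The standard soils don't solve this either. Light albumin is too forgiving, and heavy albumin with red cells can be too harsh.

Swap your saline for a peptide source. Dissolve 1.5 g casein peptone, 0.5 g soy peptone and 0.5 g sodium chloride per 100 mL, adjust to pH 7.2 and sterilize. Resuspend the yeast in it, then leave 100 µL with 100 µL of 3 g/L BSA for two minutes. Add 800 µL of spray, which brings peptone to 2 g/L and BSA to 0.3 g/L. Quench aliquots at 1, 5 and 15 minutes to distinguish slow killing from none.

The evidence is slim and comes from bacteria, so verify it for Candida. Replace the BSA with 100 µL of pooled, centrifuged, sterile-filtered acute exudate, with cells in standard diluent. Compare at a spray strength giving partial killing, because two blank plates tell you nothing about agreement. Don't extend your figures to biofilms or bleeding wounds.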